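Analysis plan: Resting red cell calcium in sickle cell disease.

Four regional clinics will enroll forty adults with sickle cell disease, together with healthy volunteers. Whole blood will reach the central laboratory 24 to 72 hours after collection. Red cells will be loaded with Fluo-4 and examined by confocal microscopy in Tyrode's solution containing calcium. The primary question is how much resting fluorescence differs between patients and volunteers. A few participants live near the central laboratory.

Heparin at ambient temperature would be the conventional choice, since it neither binds calcium nor chills the pumps. We reject it because warm cells exhaust their glucose, lose ATP and become permeable to calcium, raising the very signal under study. Ambient EDTA shares this weakness. Our principal safeguard is to preserve the cells through the first two steps.

1. Collection. Clinics will fill citrate-phosphate-dextrose-adenine (CPDA) tubes to the stated volume. Plain citrate will be refused because it provides no glucose or adenine.

2. Transport. Whole blood will be refrigerated promptly and dispatched at about 4°C, insulated from the cold packs. CPDA offers partial cover for a lapse in cooling.

3. Controls. Every consignment will contain volunteer blood handled identically.

4. Assay. Washing and loading buffers will contain glucose and calcium. Because calcium readdition can produce a temporary overload, a preliminary time course will define one equilibration time on the plateau.

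5. Cell loss. We will report percent hemolysis for each tube as 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Lysis may remove the most abnormal cells and conceal a difference.

6. Permitted delay. The supporting evidence is slight, findings differ among laboratories, and sickle cells may deteriorate faster than healthy ones. Before enrollment, staff must assay local patient and volunteer blood fresh and after 24, 48 and 72 hours of cold storage with intermittent agitation. Each result will be divided by its donor's fresh result. For this study, we will accept drift up to one fifth of the smallest effect of interest. If no delay qualifies in both groups, participants will attend in person.

7. Comparison. We will model each donor's log median background-corrected fluorescence by group, with consignment as a blocking factor. Late samples will be excluded. The outcome will be a fluorescence ratio with a confidence interval, without conversion to concentration.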